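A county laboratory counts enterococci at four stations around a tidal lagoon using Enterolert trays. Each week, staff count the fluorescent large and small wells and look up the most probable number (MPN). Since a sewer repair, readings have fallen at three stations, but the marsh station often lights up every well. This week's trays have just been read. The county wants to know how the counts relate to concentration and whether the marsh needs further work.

A quick table lookup could blame sewage for a signal made by other bacteria.

Suppose enterococci are randomly dispersed at concentration c, and other organisms that can light a well at concentration b. A well holding sample volume v stays dark only if it receives neither, so

P(fluorescence) = 1 − exp[−(c + b)v].

The table therefore estimates c + b. Dilution shrinks both terms equally, and blanks and positive controls contain none of the station's bacteria. Because b is local, it can saturate marsh trays weekly while being negligible elsewhere.

Recovering c requires knowing what grew. **Before discarding any tray, test randomly chosen positive wells of both sizes from it by Enterococcus-specific PCR**, working under BSL-2 containment.

If a fraction p of positives is true, n random wells all confirm with probability about p^n. Setting this to 0.05 gives the one-sided 95% lower bound, p = 0.05^(1/n). Choose n accordingly: five confirmations out of five support 55%, and ten out of ten support 74%.

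When all confirm, report the MPN with n. Otherwise, test the remaining positives and look up the confirmed large and small counts, or declare the tray unquantifiable. Multiplying the MPN by p fails because the estimate is nonlinear. For equal wells with positive fraction f, it is −ln(1 − f)/v, so p belongs inside the logarithm. A saturated tray supplies only a lower bound.

To identify the source of b, streak PCR-negative wells, retest the colonies, and sequence the 16S rRNA gene of recurring organisms. To check c, collect about a liter per station and concentrate the surplus for plating and qPCR. Full trays with negative plates and sporadic qPCR detections suggest interference, whereas qPCR signal without growth may reflect dead or nonculturable cells.

A large b does not imply that c is zero. Label earlier readings presumptive, resample, and assess the marsh from confirmed counts.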